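What an instrument detects can be much tougher than the specimen it belongs to. I met this twice in today's reading.

Ethanol should leave the bacteria in preserved milk leaky, so that an enzyme added to clear away host DNA destroys theirs as well. Even so, enough bacterial DNA can persist for sensitive detection. The reason is unknown.

And biotin-tagged tissue, often thrown out after an avidin-based colour stain, still yields protein profiles close to those of unstained tissue. Hot detergent probably removes the avidin and uncovers the firmly bonded tags.

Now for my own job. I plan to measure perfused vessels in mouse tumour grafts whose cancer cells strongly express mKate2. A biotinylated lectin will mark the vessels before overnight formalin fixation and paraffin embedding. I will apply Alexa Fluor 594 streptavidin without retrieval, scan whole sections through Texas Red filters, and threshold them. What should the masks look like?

Thin outlines, if processing kills the reporter. But that is the same bet as writing off the milk's DNA or the stained tissue's tags, even though the chemistry differs. If mKate2 lasts, I will get solid sheets of tumour and greatly exaggerate perfusion.

Its native fluorescence can outlast formalin, paraffin and dewaxing in airway tissue, and it shares a filter with Alexa Fluor 594, so I suspect it will intrude here. I will scan DAPI-only sections of labelled and unlabelled tumours identically. Unless they match, I will change to Alexa Fluor 647 streptavidin, checking that the reporter alone leaves that mask nearly empty.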